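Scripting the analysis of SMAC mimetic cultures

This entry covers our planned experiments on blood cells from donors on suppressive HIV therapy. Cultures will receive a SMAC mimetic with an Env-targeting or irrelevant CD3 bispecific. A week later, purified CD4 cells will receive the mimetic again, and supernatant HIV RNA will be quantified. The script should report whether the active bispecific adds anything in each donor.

1. Require four identically re-stimulated arms per donor and run: vehicle, mimetic alone, mimetic plus control, and mimetic plus active bispecific. Pretreatment with the PKC agonist indolactam alone lowers re-stimulated RNA in some donors, and a SMAC mimetic could conceivably do so too.

2. Compute mimetic alone divided by vehicle, with a confidence interval. The two bispecific arms cannot reveal a fall that they share.

3. Compute active divided by control, also with an interval. Dividing by vehicle would assign any mimetic effect to the bispecific.

4. Test the control's remaining signal, since this determines what a null means. For control mean C and expected fractional reduction f, require C × (1 − f) to be quantifiable and C × f to be detectable given replicate variation.

5. Print every donor, grouped by whether step 2 shows a fall, so that lowered baselines stay visible.

6. Return "inconclusive" for nulls that fail step 4. For donors that pass, whatever their baseline, report step 3 as the added effect on inducible RNA under this regimen.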